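When you compare resting-state fMRI connectivity before and during a drug that alters physiology or movement, the clean-up can decide the direction of your result. In healthy men starting a subanaesthetic ketamine infusion during simultaneous EEG/fMRI, significant node-to-node changes are mostly increases after tissue or physiological regression. Once noise components from independent component analysis (ICA) are removed from the same scans, the changes are far more numerous and mostly decreases. This reversal concerns the overall balance and need not mean that individual connections flip sign. With one conventional pipeline, you would report increased connectivity without seeing that the conclusion depends on the cleaning.

Ketamine probably adds motion or physiological artefacts that survive conventional regression, resemble increased connectivity and are reduced by ICA. However, components labelled as noise may also carry neural signal, so removing them could erase true increases or exaggerate decreases. Regressor count alone does not explain the reversal, since equally many phase-randomised regressors still give increases.

Check your own drug contrast on the same scans.

1. Run your usual tissue or physiological model with and without ICA noise regressors, identified by a classifier such as FIX. Keep 24 motion terms and a 0.01 Hz high-pass filter throughout.

2. Phase-randomise each added regressor until its correlation with the original is below 0.1. Run a third model with these surrogates in place of the ICA regressors.

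3. Compare the balance of significant increases and decreases. If all three models agree, the direction does not depend on this choice. If ICA and the surrogates shift it alike, suspect nonspecific signal loss from extra regressors. If only ICA shifts it, the content of the removed components matters, whether artefactual or neural.

The reversal occurs in whole-brain Pearson correlations between nodes during the first minutes of ketamine. Don't assume that it carries over to other drugs, doses or times, to women or patients, or to scans without an EEG cap. Clean-up also matters with midazolam, where ICA weakens the increases even though EEG power connectivity rises widely, so ICA is not necessarily more accurate.

Conventional cleaning still serves if you only need the direction of ketamine's effect in network dual regression. That analysis gives decreases with or without ICA, although they are generally stronger and more widespread with it.

For node-to-node drug effects, run the comparison before claiming a direction. If the models agree, report that direction. If they disagree and the drug's noise is substantial or unknown, ICA is the first thing to try as your working analysis, but report both results and state that the direction depends on the clean-up.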